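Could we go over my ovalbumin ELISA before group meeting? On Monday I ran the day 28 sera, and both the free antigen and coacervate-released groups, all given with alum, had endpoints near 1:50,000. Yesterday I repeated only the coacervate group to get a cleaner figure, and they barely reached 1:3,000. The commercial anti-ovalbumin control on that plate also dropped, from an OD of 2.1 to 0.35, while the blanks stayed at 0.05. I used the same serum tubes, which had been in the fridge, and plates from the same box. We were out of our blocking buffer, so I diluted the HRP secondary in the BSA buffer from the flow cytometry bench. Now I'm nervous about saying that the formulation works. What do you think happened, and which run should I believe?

Believe Monday's run. The likeliest culprit is sodium azide in the flow cytometry buffer, which commonly contains 0.05 to 0.1% and inhibits HRP. Your commercial control fell sixfold too, and it has nothing to do with your formulation, so yesterday's plate failed its own quality check. Weak detection pushes every dilution curve below the cutoff earlier, which can easily explain the lower endpoints. A few days in the fridge won't do that to serum IgG.

Check the bottle's label or ask whoever made it. If there's no azide, the next suspects are a wrongly diluted or deteriorated secondary, then tired substrate or shorter development. To separate them, run the commercial control on a few coated strips, with freshly diluted secondary in either the borrowed buffer or azide-free buffer. If only the borrowed buffer is weak, you have your answer. If both are strong, yesterday was probably a dilution or timing slip. If both are weak, try fresh substrate, then new conjugate and coating solution.

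For the repeat, make PBS with 1% BSA and 0.05% Tween 20, and discard yesterday's diluted secondary. The stock vial should be fine. Run both groups side by side, splitting each across plates if necessary, with the commercial control and naive serum on every plate. Eight threefold dilutions from 1:200 will bracket your titres. Keep the development time and cutoff rule the same, and don't rescale yesterday's values or plot them against Monday's free antigen group.

At group meeting, show Monday's data with individual mice, and say that a repeat failed its positive control, probably because of azide. You can fairly say that coacervate-released ovalbumin gave titres similar to free antigen when both were given with alum. Endpoints are coarse, so comparing the midpoints of Monday's curves is a useful check for a modest difference, and it may give you the cleaner figure you wanted.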